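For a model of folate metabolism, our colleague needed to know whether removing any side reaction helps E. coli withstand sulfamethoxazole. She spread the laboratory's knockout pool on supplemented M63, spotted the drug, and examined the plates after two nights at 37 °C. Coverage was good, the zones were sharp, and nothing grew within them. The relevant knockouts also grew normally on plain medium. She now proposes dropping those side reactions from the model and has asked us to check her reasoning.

These are sulfonamide plates read after only two nights, which is too soon to justify removing any reaction. Resistant mutants can need about a week to emerge inside the zone, even when they grow normally without drug. Deletions of enzymes that divert folate intermediates can be among them, so she risks discarding exactly what the model needs. She should record the result as inconclusive and score at seven days beside equally aged parent-only plates, repeating the experiment if necessary. The reactions should stay in until she has identified and retested any late colonies.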